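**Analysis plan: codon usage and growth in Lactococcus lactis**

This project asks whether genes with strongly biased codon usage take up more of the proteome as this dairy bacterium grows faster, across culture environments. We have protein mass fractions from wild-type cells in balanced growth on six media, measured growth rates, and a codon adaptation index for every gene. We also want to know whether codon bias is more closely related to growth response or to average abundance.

**Data sources.** Our measurements will be one input among several. Used alone, they could give many genes the wrong sign and mask or reverse the relationship with codon bias, because their slopes depend on our media and errors. We will include every available wild-type, steady-state dataset, batch or continuous, whose fastest growth rate is at least double its slowest. Our target is several dozen conditions.

**Preparation.** Identifiers will be matched to one reference genome. Mass fractions will be divided by molecular weight and renormalized. Within a dataset, a gene must be detected in at least half the conditions. We will add a pseudocount close to the lowest detected fraction and, as a sensitivity check, rerun with zeros omitted.

**Estimation.** Each dataset will have its own regressions of ln(copy fraction) on growth rate, which keeps laboratory offsets out of the slopes. Fits will require three or more conditions. For genes represented in most datasets, slopes k with standard errors SE will be merged as Σ(k/SE²)/Σ(1/SE²). We will inspect the weights for small datasets that dominate through fortuitously tight fits, then correlate the merged slopes with the codon index.

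**Diagnostics.** We will report sign agreement and the correlation within each source. At each of several subset sizes, we will sample conditions 100 times, recompute merged slopes and mean abundances, and plot their correlations with codon bias against size. An association still gaining strength at full size will be reported as a probable underestimate. Means stabilize with fewer conditions than slopes, so we will not declare abundance the better correlate while the slope curve is still changing.

**Limits.** Conclusions will apply to an average over environments, and disagreements may include real regulation. The thresholds are working choices, and the benefit of additional conditions in this species will have to be judged from our subsampling curves.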